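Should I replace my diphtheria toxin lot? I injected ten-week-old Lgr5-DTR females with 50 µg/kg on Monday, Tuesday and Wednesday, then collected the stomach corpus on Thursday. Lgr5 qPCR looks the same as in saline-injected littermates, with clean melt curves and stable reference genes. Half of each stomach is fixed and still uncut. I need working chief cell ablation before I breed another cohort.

The Lgr5 in your tube comes from every cell transcribing it at harvest, including cells that increased expression after Monday. As chief cells die, the stroma makes more Rspo3, which apparently turns up this Wnt target in the remaining gland and isthmus. By Thursday, the total can look normal with almost no chief cells left. An in situ probe would pick up those survivors as well.

Keep the lot for now and cut your fixed halves. Stain for the chief cell marker gastric intrinsic factor (GIF), together with GSII and Ki67. Count GIF+ cells in vertically cut glands from equivalent regions, listing GIF+GSII+ cells separately. Divide each animal's count per gland by the saline mean and subtract from one.

Around 80–90% depletion is a reasonable, though unvalidated, starting criterion. Missing chief cells on histology and extra Ki67 nearby support success. Troubleshoot the injections if the GIF+ bases remain intact.

Support for this effect is limited and labs disagree, so check it by pairing each mouse's staining with its qPCR.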